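## Dense lawns can hide a gain in antibiotic activity

In *Streptomyces albogriseolus/viridodiastaticus*, a strain carrying an ATP-draining construct gives larger inhibition zones than its empty-vector control on sparse plates, but similar zones on dense ones. Screening only by zones from dense lawns could therefore make you discard a working construct.

One possible explanation, not yet established, is that crowding exhausts nutrients and lowers ATP, so the control also makes more antibiotic. Alternatively, zones may reflect the amount of mycelium per plug. The engineered strain outgrows the control on sparse plates, whereas both may form full lawns on dense ones, leaving a difference too small for this insensitive assay.

## Compare zones on sparse plates

1. Use R2YE agar without added phosphate, which leaves about 1 mM. On dense plates, 5 mM strongly represses angucycline antibiotic production in both strains.
2. Spread 10³ spores of each strain on separate 9 cm plates. This reveals a zone difference that 10⁵ spores hides.
3. Incubate at 28 °C for 72 hours, then test agar plugs against *Micrococcus luteus*.
4. If zones look equal, compare ethyl acetate extracts of mycelium and agar on one LC-MS instrument. Similar zones can conceal differences of tenfold or more in some compounds.
5. Before claiming that the cells are more productive, grow them on cellophane and compare LC-MS amounts per dry weight. Zone size is not proportional to antibiotic amount.

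## Check the density effect in your strains

The effect is known for this strain pair under these conditions, but is not established for other species, constructs or media. Results also differ between labs, so check it in yours.

Plate both strains at 10³ and 10⁵ spores, using three independent cultures each. At 72 hours, test plugs on the same indicator lawn, with a sterile agar plug as a blank. Count only gaps between strains that exceed replicate scatter. If the gap is clearer at one density, use that density. If it is equally clear at both, either will do. If neither shows a gap, use LC-MS. This shows whether density affects your comparison, but not why.

## When to keep dense plates

Dense plates remain suitable for comparing this strain pair by LC-MS. Keep them too if they already give a clear, reproducible zone difference. If your question concerns yield in dense cultures, keep that density but measure by LC-MS. Otherwise, screen at 10³ spores per plate, and compare extracts before rejecting a construct.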